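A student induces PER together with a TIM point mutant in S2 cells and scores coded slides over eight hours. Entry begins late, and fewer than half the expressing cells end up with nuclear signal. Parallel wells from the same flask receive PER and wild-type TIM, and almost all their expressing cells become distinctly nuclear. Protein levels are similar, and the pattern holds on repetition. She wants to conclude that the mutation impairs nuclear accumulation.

Question 1. When might late, partial entry say more about the cells than about the protein?

It can do so when wild-type proteins also enter poorly. TIM needs importin α1 to take PER into the nucleus, and limited evidence suggests that certain S2 sublines have too little. In that situation, one compares wells given full-length importin α1 with wells given empty vector before judging any mutant.

Question 2. Which observation settles whether that concern applies here?

The wild-type wells settle it. They came from the same flask and reached nearly complete nuclear localization unaided, so these cells have enough import capacity. A general shortage would have held back the control too. She has no need to add importin before making her comparison.

Question 3. How should she analyze and report the experiment?

She should plot the nuclear, uniform and cytoplasmic fractions against time and compare onset and plateau across her replicates, as usual. She can conclude that the mutation impairs nuclear accumulation in S2 cells. Whether it shifts the clock is a separate question to answer in pacemaker neurons.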